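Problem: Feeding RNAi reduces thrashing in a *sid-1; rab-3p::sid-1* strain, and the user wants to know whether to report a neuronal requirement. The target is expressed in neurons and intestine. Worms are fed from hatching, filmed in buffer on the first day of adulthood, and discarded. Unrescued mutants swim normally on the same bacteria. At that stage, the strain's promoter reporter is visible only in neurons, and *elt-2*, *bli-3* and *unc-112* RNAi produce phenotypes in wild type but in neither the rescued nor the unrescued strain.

Tissue-restricted RNAi reports on whichever cells were able to silence the gene up to the moment of scoring. That matters for lifespan and late-life health, because *rab-3* transgenes can begin expressing in the gut at about adult day 5. An effect in older *rab-3p::sid-1* animals may then come from neurons, intestine or both. Such experiments call for reporter imaging on days 1, 5 and 10, silencing measurements in aged adults, and a direct intestinal knockdown for comparison.

Here, the worms are filmed on day 1. Expression that would begin several days later cannot have changed their swimming, and the existing controls cover the period of exposure. The usual neuronal reading is appropriate.

Proceed with the standard analysis.

1. Count body bends over a fixed interval, blind to treatment, in animals of the same developmental stage.
2. Compare target RNAi with empty vector in the rescued strain across independent experiments, and give the difference with its confidence interval.
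3. Show the same comparison for unrescued mutants. Their normal swimming indicates that residual silencing in the *sid-1* background does not account for the defect.
4. Include the reporter images and the three tissue controls. The lack of response to *elt-2*, *bli-3* and *unc-112* RNAi is functional evidence against silencing in intestine, hypodermis and muscle, respectively, and the wild-type response shows that the bacteria worked.
5. Report that neuronal knockdown of the gene impairs thrashing in day 1 adults. Because feeding began at hatching, the requirement could lie in either neuronal development or ongoing function.

There is no need to raise an aged cohort or build an intestinal rescue strain to support this claim. Revisit specificity only if the project is extended to survival or movement in older worms. The onset of gut expression is known from only a few lines, so it would then need to be measured in this one.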